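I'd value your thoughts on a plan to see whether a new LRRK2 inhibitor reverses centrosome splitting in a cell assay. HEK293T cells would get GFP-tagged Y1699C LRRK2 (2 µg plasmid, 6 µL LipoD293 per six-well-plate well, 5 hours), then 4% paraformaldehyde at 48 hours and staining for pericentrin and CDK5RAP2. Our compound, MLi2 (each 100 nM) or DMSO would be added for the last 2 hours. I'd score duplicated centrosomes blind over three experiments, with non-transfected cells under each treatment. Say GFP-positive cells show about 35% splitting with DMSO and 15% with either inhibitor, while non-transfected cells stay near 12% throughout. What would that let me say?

Y1699C increases LRRK2 phosphorylation of Rab proteins, which accumulate around the centrosome and weaken cohesion between the duplicated pair. Those phosphates turn over quickly, so two hours of inhibition can restore cohesion.

Transient expression does put LRRK2 far above endogenous levels and may exaggerate the defect. That would matter for a claim about patients' cells, but here the defect is simply your drug readout. All treatments share the same transfection, and rescue by MLi2 shows that the excess splitting depends on kinase activity. Nonspecific damage from protein overload would not be expected to reverse that way.

Provided the three experiments agree, you could say that your compound, at 100 nM for two hours, reverses Y1699C LRRK2-induced centrosome splitting in HEK293T cells about as well as MLi2. It removes roughly 20 of the 23 percentage points above background, with no apparent effect on baseline splitting in non-transfected cells. That is good evidence of cellular activity consistent with LRRK2 inhibition, although ranking its potency against MLi2 would take a dose-response curve.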